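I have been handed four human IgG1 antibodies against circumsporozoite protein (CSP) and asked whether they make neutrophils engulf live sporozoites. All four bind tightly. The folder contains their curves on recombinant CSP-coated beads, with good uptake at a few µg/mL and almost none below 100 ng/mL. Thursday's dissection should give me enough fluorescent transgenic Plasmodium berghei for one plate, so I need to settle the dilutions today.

I should center this plate on low ng/mL doses: 125, 25, 5, 1, 0.2 and 0.04 ng/mL, plus no antibody. Beads can greatly understate potency, so a dose tenfold or more below their floor may still drive strong sporozoite uptake. If I copy the bead range, I will probably overshoot, and direct killing could muddy the readout. The evidence for this is thin and the midpoint is unknown, so Thursday is for finding the range. If uptake is high everywhere, I'll go lower. If it is still climbing at the top, I'll extend upward while checking viability.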